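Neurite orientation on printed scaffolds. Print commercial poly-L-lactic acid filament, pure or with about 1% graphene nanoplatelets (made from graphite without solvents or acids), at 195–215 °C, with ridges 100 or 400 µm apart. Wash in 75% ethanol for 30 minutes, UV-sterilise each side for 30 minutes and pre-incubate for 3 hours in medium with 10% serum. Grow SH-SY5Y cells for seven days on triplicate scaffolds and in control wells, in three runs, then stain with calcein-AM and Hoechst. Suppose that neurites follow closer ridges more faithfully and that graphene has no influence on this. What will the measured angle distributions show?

Commercial filament can contain additives or residual catalyst that might leach into the medium. To distort orientation, these would have to stunt neurites severely or act differently at the two spacings. That is unlikely, because polylactic acid is generally well tolerated, the scaffolds are washed and pre-soaked, and both spacings use the same material. The graphene also carries no solvent or acid residues, and calcein staining against control wells would reveal substantial toxicity.

The angles will cluster around the ridge direction, with a narrower, taller peak at 100 µm and a broader spread at 400 µm. Pure and graphene scaffolds will give matching distributions at each spacing, within sampling error, while control wells will show no preferred direction.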